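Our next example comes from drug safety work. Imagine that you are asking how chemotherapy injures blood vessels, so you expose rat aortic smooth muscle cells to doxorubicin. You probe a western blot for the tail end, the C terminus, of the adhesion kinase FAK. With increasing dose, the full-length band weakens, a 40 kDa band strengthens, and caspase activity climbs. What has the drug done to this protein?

Most of you will say that caspases cut it. But the gene has an internal promoter, which DNA damage can switch on to make FRNK, a 40 kDa protein identical to FAK's tail. Make FRNK while separately losing FAK, and you get this very blot, active caspases included. So ask whether the supposed child can exist without its parent. Disrupt an upstream FAK exon, leave the FRNK unit intact, verify that FAK is gone, and treat again. Any band still induced cannot be its fragment. Do that before hunting for cut sites.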